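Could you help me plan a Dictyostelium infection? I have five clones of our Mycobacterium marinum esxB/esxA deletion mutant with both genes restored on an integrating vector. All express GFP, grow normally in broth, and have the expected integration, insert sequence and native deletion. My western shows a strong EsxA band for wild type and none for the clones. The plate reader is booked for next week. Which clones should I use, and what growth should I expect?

Keep all five, and provisionally expect growth close to wild type. Very little EsxA appears to be needed in amoebae, probably less than your blot can see. Your strong band proves only that wild-type amounts are detectable, so predicting mutant-like growth could be wrong by nearly the whole gap between the strains.

Pick three clones now and commit to reporting each. Infect alongside wild type and the mutant at similar starting loads, and follow GFP for about 72 hours at 25°C in at least three independent experiments. Divide each curve by its first reading. At a time chosen beforehand, calculate rescue from those fold changes as (complement − mutant)/(wild type − mutant). Accept clones that reproducibly exceed zero and approach one.

Describe expression separately by probing lysates and filtrates for both proteins, with long exposures beside the mutant. A trace of EsxB indirectly supports EsxA production.

The evidence for rescue without a band is narrow, so let the infections decide. If a clone fails, check its envelope lipid PDIM by thin-layer chromatography.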